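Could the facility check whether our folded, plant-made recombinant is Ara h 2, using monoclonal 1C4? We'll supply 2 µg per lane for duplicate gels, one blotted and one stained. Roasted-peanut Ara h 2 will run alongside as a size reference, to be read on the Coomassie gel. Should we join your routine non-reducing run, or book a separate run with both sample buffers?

You have two forms of a protein facing an antibody that binds one site, and such a reagent can see one form while reporting the other as absent. Indeed, 1C4 can miss roasted-peanut Ara h 2 unless it is reduced, so that lane may well be blank on the membrane.

However, you will read that lane by Coomassie, which shows the protein regardless. Your antibody question concerns only the folded recombinant, which 1C4 detects either way. Join the routine run. We'll probe at 1:1,000, and a band matching your recombinant's stained position will support its identity.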